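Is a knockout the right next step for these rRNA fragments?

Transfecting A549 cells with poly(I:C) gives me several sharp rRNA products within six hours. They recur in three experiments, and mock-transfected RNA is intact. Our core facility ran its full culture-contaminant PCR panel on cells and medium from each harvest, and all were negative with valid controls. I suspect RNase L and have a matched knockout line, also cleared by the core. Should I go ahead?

Yes, go ahead. Sharp rRNA bands are a reason to pause when they come from treated cultures of unknown Mycoplasma status. Infection can convert the diffuse degradation typical of chemotherapy into discrete fragments, and repeats from one stock simply reproduce the problem. Mycoplasma is a standard target of culture-contaminant panels, however, and yours was run on the very harvests that gave these bands. You already have the pattern in clean cells.

The ordinary interpretation is therefore reasonable. Poly(I:C) mimics double-stranded viral RNA and activates the OAS–RNase L pathway, which is well known to produce discrete rRNA fragments.

Transfect parental and knockout cells side by side, each with a mock control, and harvest at the same time. Confirm loss of the protein by western blot, check that delivery is comparable, and load equal amounts of RNA. If the products vanish in the knockout, restore wild-type RNase L and use a catalytically inactive version as a control. Recovery of the bands with only the active enzyme would support assigning the cleavage to RNase L.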